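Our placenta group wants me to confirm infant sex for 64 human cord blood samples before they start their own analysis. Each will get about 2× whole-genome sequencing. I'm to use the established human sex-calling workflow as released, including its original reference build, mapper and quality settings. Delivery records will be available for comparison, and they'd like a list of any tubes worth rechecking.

This comes down to Rx, the length-adjusted read count on X over the mean length-adjusted count on the autosomes. My one question is whether females and males will land where the standard limits assume.

I remember that sheep don't, at least on Oar_v4.0 with a mapping quality floor of 20. Their two groups lie around 0.75 and slightly over 0.4, and perfectly normal ewes can go uncalled. Given data like those, I'd locate known animals first and try limits inside the gap.

What I'm getting is human DNA run through an unaltered human workflow, down to the build and quality settings. That is the home ground of the standard limits, so recalibration has nothing to correct.

I'll compute Rx with its 95% confidence interval for each infant. An interval entirely over 0.80 means XX, and one entirely under 0.60 means XY. Any tube that meets neither condition, or contradicts its delivery record, goes on the recheck list.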